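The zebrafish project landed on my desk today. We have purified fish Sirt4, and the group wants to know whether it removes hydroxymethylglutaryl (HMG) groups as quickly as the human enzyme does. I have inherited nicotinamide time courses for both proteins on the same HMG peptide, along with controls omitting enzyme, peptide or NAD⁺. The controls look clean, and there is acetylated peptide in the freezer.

What do those controls really tell me? They show that the signal needs all three components, but so does NAD⁺ hydrolysis triggered by a peptide that stays modified. HMG peptide does exactly that to Sirt4, and deacylation may account for only some two-fifths of the signal. Support for that figure is slim, and I can't assume that both species share it. Equal nicotinamide rates could hide unequal deacylation rates.

So each enzyme needs its own calibration. I'll rerun the assays, stopping aliquots at the beginning and end with an equal volume of 0.5% trifluoroacetic acid. LC-MS with standards will give me both peptide forms, once I allow for the dilution. Dividing product formed by blank-corrected nicotinamide over that interval gives the coupling fraction, f.

Substrate lost ought to equal product gained, and the acetyl peptide should come out close to 1. If it doesn't, I'll look at standards and recovery first. Provided f stays steady across times and peptide concentrations, I'll compare the species using f × nicotinamide rate.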